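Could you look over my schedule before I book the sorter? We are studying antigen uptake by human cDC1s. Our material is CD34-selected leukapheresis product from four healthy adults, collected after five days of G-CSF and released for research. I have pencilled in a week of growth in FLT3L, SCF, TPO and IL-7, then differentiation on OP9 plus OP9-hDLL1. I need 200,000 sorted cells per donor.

The five days of G-CSF mean that these are mobilized progenitors, and your schedule suits them. Poor feeder-free growth and low yields on OP9-only stroma are concerns with non-mobilized adult blood. For that material I would skip expansion and plate onto human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1. Your donors give no reason to make that switch.

1. Expand an aliquot from each donor for the planned week, counting viable cells before and after.
2. Transfer the cells to OP9/OP9-hDLL1 prepared the previous day, and use your standard differentiation medium and feeding schedule.
3. Count XCR1+CLEC9A+ cells after two and three weeks on stroma, and book the sorter for the better time.
4. Calculate the full input as 200,000 ÷ (gated cells per starting progenitor × fraction recovered after sorting).
5. Measure uptake in the sorted population, since the culture will contain other myeloid cells.

Experience with these cultures is mixed across laboratories, so let those first aliquots confirm the yield before you commit the remaining stock.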